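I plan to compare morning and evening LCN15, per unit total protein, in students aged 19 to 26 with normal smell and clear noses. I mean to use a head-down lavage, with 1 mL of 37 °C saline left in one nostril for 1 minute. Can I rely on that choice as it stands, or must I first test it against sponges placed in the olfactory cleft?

Yes, you can rely on it without a sponge comparison. In younger adults with normal smell, lavage delivers about ten times as much LCN15 per unit protein as a cleft sponge, despite the sponge's exact placement and more concentrated fluid. A pilot is for other cases, such as older people, inflamed noses or different gland proteins. Keep the students face down with knees bent and forehead on the floor, collect when they stand, freeze in liquid nitrogen and store at −80 °C. Go ahead with lavage at both times of day.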